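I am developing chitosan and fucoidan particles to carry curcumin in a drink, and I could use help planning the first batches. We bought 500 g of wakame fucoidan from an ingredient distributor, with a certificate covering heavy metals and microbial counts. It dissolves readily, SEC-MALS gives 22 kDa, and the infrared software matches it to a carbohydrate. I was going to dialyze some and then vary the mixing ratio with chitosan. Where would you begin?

Begin by confirming that the powder contains fucose and sulfate. Your particles depend on a sulfated polymer pairing with chitosan, and nothing you have shows that one is present. Even a product with no detectable fucoidan can yield a reasonable SEC-MALS value and a carbohydrate spectrum. Sample it straight from the container, before any dialysis.

First, reopen the spectrum and look for sulfate around 1210–1260 cm⁻¹. Its absence would be a serious warning. A band near 1620 cm⁻¹ points to uronic acids, while those at 1000–1100 cm⁻¹ could just as well come from mannitol.

Next, heat 10 mg in 2 M trifluoroacetic acid for two hours at 120 °C. Dry, redissolve and filter it, then separate the sugars by anion-exchange chromatography with pulsed amperometric detection. Calibrate with fucose, glucose, mannitol and uronic acids, plus galactose for wakame. Run unhydrolyzed material too, to find free sugars. Express everything per gram of powder, since percentages of detected sugars can overstate purity. You want fucose as a major component. Mannuronic and guluronic acids signal alginate, which can also form particles with chitosan.

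Then obtain carbon and sulfur by combustion, turning to plasma emission spectrometry if sulfur is very low. Calculate sulfates per sugar as 2.25 × (%S/%C). This treats every residue as having six carbons and all sulfur as bound sulfate. No pass mark has been validated, so run a verified fucoidan alongside if possible.

A contract laboratory can do this work, or the distributor may have composition data for your lot. If all three methods support fucoidan, use the 22 kDa and start screening ratios. If other components dominate, describe the powder as a mixture. If fucose or sulfate is absent, replace it, because purification will not help. Until you know, log it by lot and mass concentration as "sold as fucoidan, identity unverified," and calculate no molar ratios.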